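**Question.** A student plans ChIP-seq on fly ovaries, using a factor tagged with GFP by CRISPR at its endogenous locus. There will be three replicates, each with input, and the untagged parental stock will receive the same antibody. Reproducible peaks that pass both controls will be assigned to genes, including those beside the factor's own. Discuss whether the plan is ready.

**Model answer.** Nonspecific pull-down is the obvious concern, but the parental stock controls for it.

Comparing engineered and ordinary animals also raises the possibility that something incidental boosts the score in one group. Bacterial surfactant halos mislead in this way, widening with a molecule's mobility as well as its activity. When a tagged factor comes from a BAC, doubtful peaks can accumulate across the cloned interval despite controls, probably because added copies inflate its read counts.

That requires a second source of the surrounding DNA. Here the tag sits in the native gene, so neighbouring sequences have the same dosage in both stocks. The plan is ready, and peaks near the factor's gene should be judged like any others.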